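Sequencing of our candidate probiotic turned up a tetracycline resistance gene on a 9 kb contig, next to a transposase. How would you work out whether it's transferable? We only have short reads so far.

I would get long reads to find out where the gene sits, then run a filter mating to see whether it moves. Treat it as potentially transferable meanwhile, although a neighbouring transposase alone doesn't prove that.

Your short reads can tell you a fair amount today. Confirm that the gene is intact with AMRFinderPlus or ResFinder, identify the transposase with ISfinder, and BLAST the whole contig for known plasmids or transposons. Compare its depth with the chromosome's, view its connections in Bandage, and run MOB-suite on the whole assembly. Higher depth suggests a plasmid, but equal depth doesn't exclude one, and a missing replicon means little because contigs often break at insertion sequences.

Nanopore sequencing at about 50-fold coverage, polished with your short reads, should settle the location. Look for a relaxase, an origin of transfer and conjugation genes, or an integrative element if it is chromosomal. PCR across the predicted junctions is a cheaper fallback if the graph offers only a few placements. Measure the tetracycline MIC too, against the cutoff for your species.

For the mating, get biosafety approval and use a susceptible, plasmid-free laboratory recipient with its own selectable marker, typically K-12 for enterics or Enterococcus faecalis JH2-2 for lactic acid bacteria. Mix them 1:1 on a filter overnight and plate on double selection, in three independent experiments. Include each parent alone and a known conjugative donor. Confirm colonies by PCR for both the gene and a recipient marker, since spontaneous donor mutants are the usual false positive. Report transconjugants per donor with the detection limit.

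Before investing much, check what your regulator will accept. A negative mating cannot exclude transfer, and EFSA generally treats an acquired resistance gene as a hazard regardless. If the gene is absent from most strains of the species, it may be quicker to switch candidates, cure the plasmid or delete the gene, bearing in mind that deletion may bring GMO rules into play.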